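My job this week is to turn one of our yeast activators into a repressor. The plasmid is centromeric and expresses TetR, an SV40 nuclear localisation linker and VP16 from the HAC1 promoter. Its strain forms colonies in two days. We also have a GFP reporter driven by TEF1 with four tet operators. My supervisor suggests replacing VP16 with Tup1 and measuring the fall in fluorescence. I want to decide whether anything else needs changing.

The usual approach is to swap the domain, and its flaw is that a healthy activator strain does not guarantee a tolerable repressor. That matters with Zif268, whose nine-base site occurs around the genome by chance and probably lets an attached corepressor silence essential genes, preventing usable colonies. My plasmid, however, binds through TetR. Its operator spans 19 bases, and TetR–Tup1 is compatible with normal growth. I will replace VP16 with Tup1 as suggested, pick colonies after two or three days, and measure GFP against the same reporter without repressor.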